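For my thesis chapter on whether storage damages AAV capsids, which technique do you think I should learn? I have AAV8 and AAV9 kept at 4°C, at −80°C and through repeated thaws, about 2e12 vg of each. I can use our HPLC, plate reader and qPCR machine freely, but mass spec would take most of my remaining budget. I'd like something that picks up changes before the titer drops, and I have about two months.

Learn analytical anion exchange on your HPLC. It detects surface charge changes, including deamidation and exposure of the VP1 N-terminus, that can appear while genome titer is steady, and two months is enough to get it working.

Start with a small quaternary amine monolith, 20 mM bis-tris propane or Tris at pH 9 and a gradient of about 10 to 300 mM NaCl, tuned for each serotype. Include MgCl2 in both running buffers, 2 mM for AAV9 and 10 mM for AAV8. Without magnesium, AAV8 capsids with exposed VP1 largely hide in the main peak, and 2 mM may not separate them. AAV9 binds weakly, so load at around 2 mS/cm. Track retention time and late peak or shoulder area. Fluorescence detection (280 nm excitation, 350 nm emission) needs roughly 1e10 vg per injection. UV may need 1e11, leaving only about 20 injections per 2e12 vg, so check your detector first.

In week one, put an aliquot at 37°C and pH 9 for a week as a damaged control. Dilute other samples just before injection, since the running buffer itself promotes deamidation.

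Thawing tends to cause genome leakage and aggregation, which this method can miss, so add a DNA dye assay on the plate reader and qPCR with and without DNase. SEC is the better main technique if thawing becomes your focus, and a transduction assay would show whether the changes matter, if you have cells.

Save mass spec for one control and one changed sample, and only if your chapter needs to name the modification, since late elution alone doesn't prove deamidation.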